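A hatched scabies egg often leaves a little V of split shell. Someone checking a skin scraping for whole mites, whole eggs and droppings can look straight at it and call it debris. The slide is fully scanned and wrongly reported negative. Whenever recognition is tuned to certain forms, a change of form can pass for disappearance.

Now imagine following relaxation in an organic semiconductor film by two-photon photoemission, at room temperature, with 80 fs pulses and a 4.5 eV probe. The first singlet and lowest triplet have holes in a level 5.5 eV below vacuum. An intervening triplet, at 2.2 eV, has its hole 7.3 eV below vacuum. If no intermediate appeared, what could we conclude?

Our probe is the checklist, and the middle triplet is our candidate for the broken shell. Photoemission generally takes the excited electron and leaves the hole alone. That costs 7.3 minus 2.2, or 5.1 eV, and we have offered 4.5. If we announced that this state empties too quickly to build up, we might be erasing the slowest transfer in the sequence.

So we could conclude only that we hadn't detected it. Its invisibility is a suspicion, and while a microscopist can reread the slide, we need another measurement. Work out which ionized state each excited state connects to, paying most attention to triplets with no low singlet partner. Then probe in the extreme ultraviolet, or record the film's transient absorption with the same pump. A slow intermediate should show up as one band fading while the lowest triplet's grows.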